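Electrical resistance across a mouse stem-cell model of the blood-brain barrier keeps climbing for about a week. Many human models peak in two days, and the reason for the difference is unknown. If I used the human schedule, I would call the mouse cells leaky when they were still sealing.

My other reading concerns polycystin-2, an ion channel. Frog oocytes given its mRNA show nothing at the usual few days, then produce current around day seven, possibly because it reaches the surface slowly. I see no shared mechanism, but in each case an inherited deadline hides a real ability.

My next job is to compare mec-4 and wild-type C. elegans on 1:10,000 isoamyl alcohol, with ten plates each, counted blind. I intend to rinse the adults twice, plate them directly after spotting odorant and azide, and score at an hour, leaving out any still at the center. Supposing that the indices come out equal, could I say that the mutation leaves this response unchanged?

I too would be inheriting a deadline from the quicker party, and whatever time the slower one spends getting ready would be deducted from its apparent ability. My version of the unsealed layer or the still-silent oocyte is a heap of rinsed mec-4 worms, which takes about 15 minutes to break up. Equal scores might therefore mean that better navigators had started late. That bias is an inference, but it is enough to stop me claiming no effect.

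Patience at the end solves the other two problems. It won't solve mine, because the odorant is dissipating while wild type travels and the mutants don't. Leaving out the center does nothing for worms that left it late.

I'll plate both strains with nothing spotted, remove the excess buffer, and wait 15 minutes. Once I've confirmed that the clumps are gone, I'll add odorant and solvent, with azide following 5 minutes later. All plates will sit at 20°C for the same time, over 2 hours. Then I'll compare strains by (odor − control)/(odor + control), counting just the worms paralyzed at the two spots.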